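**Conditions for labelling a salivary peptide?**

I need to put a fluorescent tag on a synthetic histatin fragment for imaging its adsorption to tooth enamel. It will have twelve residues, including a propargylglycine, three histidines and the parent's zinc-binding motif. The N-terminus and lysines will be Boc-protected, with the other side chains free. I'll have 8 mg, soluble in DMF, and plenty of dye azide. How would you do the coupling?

**Best answer**

A terminal alkyne calls for copper catalysis, which means that your substrate, itself a metal binder, will meet a small amount of metal that has to stay available. Molecules with several neighbouring donor atoms can mop up such a catalyst, and an affinity for one transition metal often extends to others.

Your Boc groups deal with the amines, but the histidines and backbone amides remain. I'd suspect that plain copper and ascorbate would leave much of your 8 mg unreacted, and make a sound peptide look like a bad synthesis.

The precedent is caspofungin, which can refuse to click even when Boc-protected, probably because the remainder of the molecule sequesters copper. Adding 2,2′-bipyridine can rescue it. Not every lab sees that failure, and histatin may behave differently, so use a ligand from the first reaction and verify it on a small aliquot.

Dissolve the peptide at about 8 mM in DMF under argon, with two equivalents of azide. As an opening guess, add 0.2 equivalents of CuI premixed with 0.2 of bipyridine, then 0.4 of sodium ascorbate. Look for the summed mass by LC-MS after two hours, and warm to 60°C if conversion is slow. Histidines may compete with bipyridine, so if it stalls, compare more copper-ligand complex with THPTA or TBTA.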